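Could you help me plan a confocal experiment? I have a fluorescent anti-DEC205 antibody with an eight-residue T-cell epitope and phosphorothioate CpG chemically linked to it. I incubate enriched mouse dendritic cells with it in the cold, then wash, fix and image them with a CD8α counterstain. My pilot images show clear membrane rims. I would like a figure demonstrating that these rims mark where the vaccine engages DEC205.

The customary control is a slide stained with plain isotype antibody, but it cannot reveal binding through the attachments. A minimal epitope can hold an antibody on chilled dendritic cells, including those without DEC205, and CpG offers a further anchor. A rim could therefore persist with every receptor blocked.

Make an isotype bearing similar amounts of both cargoes, and titrate to a dose below saturation. Fifteen minutes before adding either conjugate, give separate wells unlabelled anti-DEC205 at 100 µg/ml, untagged epitope at 15 µM, or non-stimulatory phosphorothioate oligonucleotide at 5 µM. Include untreated wells and mixtures, because one anchor can conceal another.

Keep microscope settings constant and take the median membrane intensity across cells of each subset. Each competitor removes a fraction equal to (unblocked − blocked)/(unblocked − background).

If free epitope dims the rims, switch to a longer peptide or, better, genetically fused whole antigen, and image again. CpG can still make the fusion stick. The peptide effect rests on limited observations with one epitope, so let your own wells establish its size.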